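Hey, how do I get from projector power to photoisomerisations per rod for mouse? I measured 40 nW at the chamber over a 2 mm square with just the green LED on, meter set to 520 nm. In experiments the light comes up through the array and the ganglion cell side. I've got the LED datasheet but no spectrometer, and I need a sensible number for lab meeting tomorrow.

You have roughly 10,000 photoisomerisations per rod per second.

Spread over 4 mm², 40 nW is 10⁻¹⁴ W/µm². Each 520 nm photon carries 3.8 × 10⁻¹⁹ J, giving 26,000 photons/µm²/s. Multiply by about 0.75 for rhodopsin's relative sensitivity to a typical green LED, then by a rod collecting area of 0.5 µm².

If you measured without the array in place, multiply by its transmission too, which you can get from readings with and without it. Entry through the ganglion cell side is the natural direction and needs no further correction.

To refine it, weight the datasheet spectrum by a Govardovskii template peaking at 498 nm. For tomorrow, state the collecting area and call it good to a factor of two. Mean grey at half intensity would be about 5,000.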